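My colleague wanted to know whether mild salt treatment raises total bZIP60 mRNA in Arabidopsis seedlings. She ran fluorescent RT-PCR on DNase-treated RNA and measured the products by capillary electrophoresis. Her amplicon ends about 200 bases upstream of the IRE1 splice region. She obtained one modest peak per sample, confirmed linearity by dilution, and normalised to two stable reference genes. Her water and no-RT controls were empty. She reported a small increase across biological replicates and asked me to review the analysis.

Check first what lies between the primers, because that decides whether any extra correction is needed. When a bZIP60 amplicon spans the double hairpin at the splice site, unspliced template can produce a small peak at the spliced size. Ordinary blanks miss it, so anyone claiming weak splicing from such a reaction must amplify genomic DNA alongside and subtract its signal.

Her amplicon stops well short of the hairpins. The PCR never copies them, and spliced and unspliced transcripts give the same product, as a measurement of total mRNA requires. There is no false spliced peak to remove. Genomic DNA would simply give a legitimate product, and subtracting that would distort her values.

Her routine analysis is appropriate. She should divide each bZIP60 area by the geometric mean of the reference signals, express the result relative to untreated seedlings, and give a confidence interval from the biological replicates. The dilutions support linearity, and the no-RT reactions address DNA carryover. I would approve it as a measurement of transcript abundance, which makes no claim about IRE1 activity.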